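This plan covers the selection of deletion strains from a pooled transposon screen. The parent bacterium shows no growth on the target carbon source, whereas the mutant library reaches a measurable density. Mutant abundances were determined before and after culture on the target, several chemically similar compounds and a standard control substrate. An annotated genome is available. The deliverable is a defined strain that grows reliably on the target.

A report naming the highest-scoring gene as the solution would confuse enrichment with good growth. Fitness is roughly log2(final/initial abundance), centered on the typical gene, and here the typical mutant does not grow. Such a report could also miss a second repressor whose removal helps only in combination.

We will therefore retain all regulators with target fitness above 1 and t above 4. Partners will be ranked by strong enrichment on similar compounds without enrichment on the control, and by neighboring operons or homologs' targets that suggest complementary steps. Enzymes will be assigned using substrates the parent can consume, where scores are less likely to be muted.

The first construction round will contain in-frame deletions of the top repressor, the best partner and both. Failure of either single will not cancel the double.

All three will be compared with the parent for lag, rate and final density in replicate on the target and its relatives. The approach presumes a native, repressed pathway and has limited support, so the double will be adopted only if it outperforms both singles.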